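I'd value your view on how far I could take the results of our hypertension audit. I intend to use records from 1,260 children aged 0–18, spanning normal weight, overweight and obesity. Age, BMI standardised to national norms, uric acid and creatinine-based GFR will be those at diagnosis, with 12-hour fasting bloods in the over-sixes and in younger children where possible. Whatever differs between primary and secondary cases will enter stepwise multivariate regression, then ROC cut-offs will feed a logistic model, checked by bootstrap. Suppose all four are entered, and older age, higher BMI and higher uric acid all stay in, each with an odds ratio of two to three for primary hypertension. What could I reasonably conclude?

The comparison is between two groups of hypertensive children, so the odds ratios describe which diagnosis is more likely once hypertension is present. The proposed directions are biologically coherent, since secondary causes predominate in young children, while primary hypertension accompanies adolescence and adiposity.

The main question is whether uric acid merely stands in for the other variables. It rises with age, BMI and male puberty, and splitting age at one cut-off leaves some of that variation unadjusted. To explain an odds ratio of two to three entirely, however, the leftover differences would have to be strongly related to both urate and diagnosis. Surviving the earlier regression, provided age and BMI are continuous there, makes some inflation more plausible than a wholly spurious association. A refit with flexible age and sex terms would check this.

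Renal function and fasting are smaller concerns. Kidney disease raises urate in secondary cases, which would work against the observed direction, and GFR has been considered in the model. Incomplete fasting is concentrated in the youngest children, but ordinary meals change urate little compared with its spread across childhood.

Data-derived cut-offs and stepwise selection will also flatter performance. With 1,260 children and few predictors, that optimism should be modest unless one diagnostic group is small, and the bootstrap can estimate it if selection and cut-off finding are repeated in each resample.

It would be reasonable to conclude that older age, higher BMI and higher uric acid are each independently and moderately associated with primary rather than secondary hypertension in this population. Together they could help prioritise investigation, subject to validation elsewhere. They would not show that urate causes hypertension, predict hypertension in healthy children, or exclude a secondary cause in an older child with obesity. If GFR drops out, that means only that it added little discrimination in this sample.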